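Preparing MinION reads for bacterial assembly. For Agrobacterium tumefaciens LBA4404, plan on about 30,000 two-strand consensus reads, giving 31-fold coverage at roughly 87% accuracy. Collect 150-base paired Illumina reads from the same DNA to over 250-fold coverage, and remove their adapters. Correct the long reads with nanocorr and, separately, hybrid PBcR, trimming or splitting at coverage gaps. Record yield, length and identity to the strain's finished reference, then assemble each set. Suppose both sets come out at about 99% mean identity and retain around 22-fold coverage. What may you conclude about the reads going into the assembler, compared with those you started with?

Going from 87% to 99% identity means going from about 13 errors per hundred bases to about one. Identity is measured against the strain's finished reference, which played no part in the correction, so this is an independent check. The Illumina reads come from the same DNA and are deep enough to support correction over nearly all of the genome.

Coverage falls from 31-fold to 22-fold, so about 71% of the bases remain. Could the gain simply reflect throwing away the worst sequence? For the retained portion to have been 99% accurate already, the discarded 29% would have had to average roughly 58%, with almost all the good sequence essentially perfect. Two-strand reads of this quality do not behave that way: their errors are spread throughout, and even the better reads fall well short of 99%. Losing poor reads may contribute a few percentage points, but most of the improvement must be real correction.

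Trimming and splitting can shorten reads, and the recorded length distributions will show by how much for each method. With such deep short-read coverage, true gaps should be uncommon, although stretches too noisy for short reads to align will still cause some breaks. Those lengths will help explain any difference between the two assemblies, since long reads are what span repeats. Around 22-fold coverage of accurate long reads is a workable input for a bacterial assembly.

You may conclude that both methods deliver substantially more accurate reads than you started with, with roughly thirteen-fold fewer errors per base, at the cost of about 30% of the sequence. On identity and yield the two methods are about equal, and both sets are suitable to take into the assembler.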